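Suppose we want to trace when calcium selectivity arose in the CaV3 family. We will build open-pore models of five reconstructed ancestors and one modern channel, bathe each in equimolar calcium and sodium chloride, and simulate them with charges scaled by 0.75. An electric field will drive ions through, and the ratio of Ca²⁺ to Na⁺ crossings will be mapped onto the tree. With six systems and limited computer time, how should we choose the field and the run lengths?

The usual approach is to apply a few hundred millivolts and collect crossings quickly. Its flaw is the assumption that voltage multiplies both ions' rates by the same factor.

Over a time T, the expected counts are N(Ca) = k(Ca,V)T and N(Na) = k(Na,V)T, where each k is a crossing rate in the mixture at voltage V. Dividing gives R(V) = k(Ca,V)/k(Na,V). Time cancels, whereas voltage need not. Longer runs therefore sharpen the same quantity, while stronger fields can change it.

That change can be drastic. In a charge-scaled CaV1 model, calcium wins by sitting in the filter and obstructing sodium, and R falls from tens at 100 mV to around one at 200 mV. If that fall comes from the field weakening the obstruction, ancestors that rely on a similar block could be vulnerable too, possibly at different voltages. A selective ancestor could then look unselective, placing the origin of selectivity on the wrong branch.

The procedure follows from this.

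1. Give every node the same effective voltage, V = 0.75 × E × L, where E is the input field and L is the box height. For 100 mV and a 12 nm box, E is about 11.1 mV/nm.

2. Count complete crossings in the mixture, allowing tens of microseconds per node at first.

3. For roughly independent events, estimate the standard error of ln R as √(1/N(Ca) + 1/N(Na)). The rarer ion controls the precision. When it crosses only a few times, use an exact binomial interval on the calcium fraction p and convert its limits with R = p/(1 − p).

4. Before adopting a higher voltage for any node, require agreement with its 100 mV ratio within narrow intervals. If the lower voltage is clearly more selective, keep that ratio, which likely still understates the physiological preference.

Map the 100 mV ratios onto the tree, and extend the runs on either side of any branch where selectivity seems to appear.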